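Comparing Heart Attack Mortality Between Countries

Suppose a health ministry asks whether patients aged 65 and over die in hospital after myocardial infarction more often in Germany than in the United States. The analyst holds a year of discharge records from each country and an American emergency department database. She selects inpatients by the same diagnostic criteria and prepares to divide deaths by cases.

That division penalizes Germany, which normally bills deaths just after arrival as inpatient stays. American hospitals may bill them as outpatient encounters, leaving around one death in ten uncounted.

The analyst should calculate American mortality as (D + E)/(N + E). Here N is inpatient cases, D is their hospital deaths within 30 days, and E is emergency deaths without admission with infarction listed first. Emergency patients transferred or released alive are not added. Germany keeps D/N. She should report age- and sex-standardized ratios before and after correction, remembering that a residual gap does not prove poorer care.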